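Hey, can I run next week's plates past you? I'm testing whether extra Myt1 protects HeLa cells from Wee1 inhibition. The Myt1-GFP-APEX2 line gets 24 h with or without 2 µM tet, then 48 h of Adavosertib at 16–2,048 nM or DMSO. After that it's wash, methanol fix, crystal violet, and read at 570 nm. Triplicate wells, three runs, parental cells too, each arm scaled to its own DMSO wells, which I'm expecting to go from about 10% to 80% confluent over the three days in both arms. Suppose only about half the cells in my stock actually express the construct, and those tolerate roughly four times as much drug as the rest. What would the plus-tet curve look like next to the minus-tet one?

The plus-tet curve should sit to the right of the minus-tet one and be shallower, with its midpoint shifted roughly twofold. Both will start at 100% and approach a similar floor, provided 2,048 nM is enough to kill the resistant cells.

Crystal violet adds up both populations, so half the signal falls at the usual dose and half at four times that dose. If the minus-tet IC50 were 200 nM, for example, you'd have transitions around 200 and 800 nM, crossing 50% near 400 nM. Steep individual responses would give a shoulder at about half signal, but with ordinary slopes they'll blend into one broad decline. A single fitted IC50 will therefore understate the protection in expressing cells.

Extra Myt1 could make cells look resistant by inhibiting Cdk1 enough to stop division, but going from 10% to 80% in both arms means about three doublings each. If half the induced cells arrested, those wells would only reach roughly 45%. With the growth you expect, arrest doesn't explain the shift, so go ahead with the plates as planned.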